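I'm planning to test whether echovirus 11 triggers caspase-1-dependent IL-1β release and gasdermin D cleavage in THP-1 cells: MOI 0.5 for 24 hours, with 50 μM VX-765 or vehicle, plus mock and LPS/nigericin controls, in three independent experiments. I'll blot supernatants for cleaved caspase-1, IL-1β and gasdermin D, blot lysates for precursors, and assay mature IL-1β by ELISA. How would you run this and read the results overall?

It helps to follow the cell through the day. A PMA-differentiated, rested THP-1 cell takes up VX-765 and converts it to the active inhibitor before meeting virus. At MOI 0.5, at most about 40% of cells are initially infected. Over the following hours, viral proteins accumulate, inflammasomes may assemble, and responding cells release their contents. The supernatant retains those products even if the cells have died by harvest.

Could the drug simply weaken the infection? Enteroviruses do depend on cysteine proteases, but VX-765 is built around caspases' preference for aspartate, whereas viral 3C cleaves after glutamine. Replication would have to fall substantially to mimic strong blockade, and preventing pyroptosis is at least as likely to preserve infected cells. I consider this unlikely, and VP1 in the lysates or a viral titre will check it.

Dying cells can also spill pro-IL-1β, which some ELISAs partly detect. Your blot resolves this by separating the 31 kDa precursor from the 17 kDa product.

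I would differentiate with PMA, rest the cells for at least a day, add VX-765 an hour before infection and keep it present throughout, including after washes. Match DMSO, use low-serum medium for collection and concentrate equal supernatant volumes. For the positive control, give roughly three hours of LPS and then 30 to 60 minutes of nigericin, with and without inhibitor. Blot gasdermin D in lysates too, since its roughly 31 kDa fragment stays largely in membranes.

If infection increases caspase-1 p20, mature IL-1β and that gasdermin D fragment over mock, and VX-765 reduces the latter two with comparable infection and precursor expression, you can conclude that the response is caspase-1-dependent by pharmacological criteria. Some p20 may persist despite inhibition. A knockout would exclude the related caspase-4, while identifying NLRP3 as the sensor needs a separate test.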